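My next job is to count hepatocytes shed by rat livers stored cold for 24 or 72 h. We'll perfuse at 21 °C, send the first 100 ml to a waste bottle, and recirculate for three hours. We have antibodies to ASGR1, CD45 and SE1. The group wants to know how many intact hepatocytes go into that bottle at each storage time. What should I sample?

An early collection from badly damaged tissue gives me pause, because cells that have burst or haven't yet come loose go uncounted. One or the other may explain why first effluent shows a much smaller hepatocyte share after 72 h than after 24 h, and injury has to be graded from the recirculated perfusate.

To mislead me, however, the count would have to stand for something else, such as the organ's condition. Here the bottle's contents are themselves the question. A cell that lyses in storage or detaches two hours later is rightly excluded.

So I'll simply take the first 100 ml. I'll mix it, concentrate at 200 g and stain within an hour, and report whole ASGR1-positive cells lacking CD45 and SE1 per bottle.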